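A routine PCR sorts Listeria isolates into serotypes by their marker genes. Some strains have gained or lost those genes while keeping their surface antigens, so they give another serotype's bands and inflate its count.

A fluorescent lineage tag is used to count mouse innate lymphoid cells. T cells carry it too, and those displaying little receptor escape exclusion and swell the total. In both cases, an identifier admits more than its name promises.

**Exercise**

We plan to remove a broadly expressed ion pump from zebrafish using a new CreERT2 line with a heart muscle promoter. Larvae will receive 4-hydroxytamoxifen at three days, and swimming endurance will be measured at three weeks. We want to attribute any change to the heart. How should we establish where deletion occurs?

**Solution**

A single identifier again selects the targets, and any unexamined group sharing it will be counted with them. The promoter corresponds to the bands or tag, so deletion in a few neurons could be misread as a cardiac effect. Unlike those strays, these cells might never enter a sample.

For this line that is only a suspicion. However, mouse Ucp1-CreERT2, a brown fat driver, can recombine in scattered choroid plexus cells despite unchanged mRNA in hypothalamus, striatum and peripheral organs. Before choosing tissues for PCR, cross your line to a fluorescent reporter, induce identically, and image whole fish alongside uninduced and Cre-negative siblings. Test each labelled site for pump deletion, and name every exception in your report.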